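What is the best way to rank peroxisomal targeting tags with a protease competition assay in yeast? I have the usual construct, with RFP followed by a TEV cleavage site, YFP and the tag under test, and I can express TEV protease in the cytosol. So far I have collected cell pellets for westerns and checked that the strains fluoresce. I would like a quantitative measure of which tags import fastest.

The final position of RFP records which event won the race. Early cleavage separates it from the tag and strands it outside, whereas cleavage after import leaves it trapped inside. You should therefore measure it under a microscope.

A western reports only whether the molecule was ever cut. Because folded proteins enter peroxisomes along with whatever they bind, the protease is probably carried in and remains active. One tag can deliver ten times as much as another and still look the same on a gel, however well you quench. Nobody should treat that mechanism as demonstrated, but imaging and blotting the same strains will show whether the readouts disagree for you.

First, express CFP-fused protease from a series of promoters, and use CFP to verify matched levels across tags. Dilute overnight cultures 50-fold in synthetic glucose medium and shake them at 30 °C for six hours.

Next, photograph live cells on a confocal with a 100× objective, keeping the settings constant and the pixels below saturation. Find the peroxisomes in the YFP channel, since YFP keeps the tag either way. After background subtraction, take the ratio B of mean peroxisomal to mean cytosolic RFP.

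Now convert that concentration ratio into the share imported, f = Bv/(Bv + 1 − v). Here v is the fraction of the cell occupied by peroxisomes, about 0.0085. The weighting matters greatly, because spots ten times brighter than the cytosol contain only about 8% of the RFP.

Finally, rank by f at a single protease level where both pools are measurable. Fast tags may need your strongest promoter. As controls, expect puncta without protease, and diffuse RFP without the tag or import receptor.

Report the fractions as estimates, given how small peroxisomes are. If genotype or medium alters their abundance, recalculate v from mean peroxisome volume times number per unit cell volume.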